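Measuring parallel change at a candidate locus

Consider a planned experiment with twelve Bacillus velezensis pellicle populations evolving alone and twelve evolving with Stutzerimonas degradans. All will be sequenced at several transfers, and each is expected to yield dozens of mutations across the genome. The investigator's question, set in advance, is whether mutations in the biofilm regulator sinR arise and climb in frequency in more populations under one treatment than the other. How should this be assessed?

A direct count answers the question. Define what qualifies as a rise in frequency, apply that rule to every population's nonancestral sinR mutations, and score each population yes or no. Several qualifying mutations in one population still count once. Compare the two proportions with Fisher's exact test, treating populations as the independent units.

More care is needed when parallelism is measured by the overlap of whole gene sets. In the Jaccard index, |A∩B| / |A∪B|, a mutation detected only once in an unshared gene increases the denominator and leaves the numerator unchanged. Such comparisons should be reported with and without these transient mutations, and claims of lasting parallelism should rest on the persistent ones.

Here, however, the question concerns one named gene, and the denominator is twelve populations per treatment. No number of passing mutations elsewhere in the genome can change either that denominator or the sinR count. Building a second collection of gene sets would add nothing to the answer.

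The investigator should therefore go ahead with the count and report both proportions, their difference and the test, as a comparison of sinR evolution between the two culture setups.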